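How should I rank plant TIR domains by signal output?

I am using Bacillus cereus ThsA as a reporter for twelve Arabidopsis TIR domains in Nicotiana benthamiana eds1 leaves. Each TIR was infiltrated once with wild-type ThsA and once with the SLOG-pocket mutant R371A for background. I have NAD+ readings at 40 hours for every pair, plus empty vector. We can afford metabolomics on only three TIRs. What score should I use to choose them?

Most people would first subtract each wild-type reading from its R371A partner and rank the differences. That assumes R371A behaves like resting ThsA. However, the SLOG domain appears to restrain the NADase as well as sense the signal, and R371A can drain NAD+ and kill these leaves by itself. A good producer could score zero, and an inactive one could score below zero.

Establish the background before ranking anything.

1. Infiltrate R371A alone beside wild-type ThsA alone, catalytically dead N112A, empty vector and constitutively active SARM1. The comparison with wild type alone matters most, and your data lack it.
2. Pair the ThsA variants with an active producer and its catalytic-glutamate mutant. ThsB with part of its BB-loop replaced by glycines will serve, whereas ordinary ThsB is silent without phage.
3. Start at OD600 0.4 per construct, making up to 0.8 with empty vector. Dilute each producer, including your candidates, until it neither depletes NAD+ nor kills alone. This may take you below 0.01.
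4. Measure NAD+ at about 40 hours, ion leakage from day three and death on days five to six.
5. Compare variants at similar protein levels. If R371A alone leaves less NAD+ than wild type alone, it is autoactive. Adding N112A to it should abolish both depletion and death.

Then score each candidate using wild-type ThsA throughout:

Score = 1 − (NAD+ with active TIR / NAD+ with the matching dead TIR).

Match doses within each pair, and remember that a diluted TIR's score reflects that lower dose. Keep N112A as the control showing that depletion requires ThsA catalysis.

Switching to another pocket residue is no safe shortcut, because other substitutions can raise activity too. The evidence covers only one ThsA overexpressed in one plant, so let your own leaves settle how each allele behaves.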